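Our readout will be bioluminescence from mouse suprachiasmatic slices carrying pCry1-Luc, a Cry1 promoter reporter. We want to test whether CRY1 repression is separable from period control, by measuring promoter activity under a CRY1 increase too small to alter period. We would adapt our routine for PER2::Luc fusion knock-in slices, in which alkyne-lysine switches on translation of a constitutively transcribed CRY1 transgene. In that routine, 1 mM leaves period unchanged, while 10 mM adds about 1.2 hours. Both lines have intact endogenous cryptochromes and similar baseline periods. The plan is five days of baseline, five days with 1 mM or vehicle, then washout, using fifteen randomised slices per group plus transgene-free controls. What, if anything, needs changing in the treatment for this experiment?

The light from these slices reports Cry1 promoter activity, and its rhythm gives me period. For the test to work, the treatment must raise CRY1 while leaving period unchanged in these same slices.

A dimmer signal could also come from slice rundown, luciferin depletion or alkyne-lysine itself. The baseline, randomised vehicle group, washout and transgene-free controls cover those possibilities.

The dose is less secure, because my only evidence that 1 mM spares period comes from PER2::Luc slices. Can I treat the two reporters as passive windows on the same clock? The pCry1-Luc construct makes free luciferase and leaves the clock proteins alone. The knock-in attaches luciferase to PER2, which binds CRY1 directly and helps govern its stability, nuclear entry and repressive action. So the dose was calibrated in a clock where CRY1's partner is modified. If the fusion changes PER2 abundance or turnover, it could change how much extra CRY1 the clock tolerates before slowing.

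Do the similar baseline periods dispose of that? They show that the clocks run at similar speeds when undisturbed, but say little about their sensitivity to added CRY1. Intact endogenous cryptochromes don't settle it either, since the difference lies in PER2. With native PER2, 1 mM might lengthen period. I don't know that it will, but I would then have spent fifteen slices per group watching repression and period move together, without testing whether they separate at a lower dose.

There is also the opposite risk. An unchanged period is what I would see if the dose produced essentially no CRY1, and an unchanged promoter signal would then mean nothing. Simply guessing a lower concentration is therefore no solution.

I would change the treatment by setting the dose in transgene-carrying pCry1-Luc slices first. I would run vehicle, 0.1, 0.3 and 1 mM on the planned schedule, with 10 mM as a positive control, and choose the highest dose whose period shift stays within a preset margin, perhaps 0.3 hours including its uncertainty. I would also confirm that this dose produces detectable transgenic CRY1. The main experiment can then run as designed at that concentration.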